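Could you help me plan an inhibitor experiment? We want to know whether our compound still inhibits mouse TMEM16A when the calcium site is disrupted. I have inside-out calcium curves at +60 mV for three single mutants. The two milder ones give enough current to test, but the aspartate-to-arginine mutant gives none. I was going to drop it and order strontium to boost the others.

Keep that mutant and try opening it with 10 mM CdCl₂, without chelators, after calcium. Choose your activator by how well it withstands the mutation, since wildtype potency is misleading. Cadmium is roughly 1,000 times less potent than calcium normally, but opens mutants that 10 mM calcium or strontium leaves closed, with no engineered cysteine.

Verify washout and the absence of current in untransfected patches. Then test your compound on responsive mutants and wildtype, all in cadmium. Compare inhibition cautiously, because cadmium may not activate every construct fully.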